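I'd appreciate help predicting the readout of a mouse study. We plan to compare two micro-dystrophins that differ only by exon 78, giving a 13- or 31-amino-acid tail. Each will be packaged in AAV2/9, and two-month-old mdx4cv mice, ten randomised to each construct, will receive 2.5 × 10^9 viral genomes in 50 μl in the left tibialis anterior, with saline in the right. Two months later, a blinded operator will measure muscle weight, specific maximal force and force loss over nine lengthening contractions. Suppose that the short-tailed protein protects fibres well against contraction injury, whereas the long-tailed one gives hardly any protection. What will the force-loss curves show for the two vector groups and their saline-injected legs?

It helps to follow the vector from the syringe to the force trace. Some of the 50 μl will leak or drain away, and the rest will reach fibres unevenly. Your dose is modest, so some fibres will probably remain uncorrected. AAV9 can enter the circulation, but the fraction of this dose reaching the opposite leg should be far too small to protect it. Incomplete coverage should limit the size of the rescue without erasing it, since each protected fibre contributes to the force retained.

Could the two preparations deliver unequally? They share a capsid, dose and nearly identical cassette, so packaging and entry should be similar. Mimicking an almost complete loss of protection would probably take a severalfold difference in expression, more than expected from stocks titred side by side. Under your assumption, extra long-tailed protein would help little anyway. Staining with an antibody to a shared region will check coverage.

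Once inside, the genomes persist as episomes and have ample time to produce protein. Protected fibres keep them, whereas fibres that continue to die and regenerate lose them. The long-tailed group may therefore end with fewer positive fibres, but that would follow from poor protection and reinforce the same ranking. Finally, expressing force relative to each muscle's first contraction largely removes differences in size and starting strength.

You should see both sets of saline legs losing force steeply and similarly, with the long-tailed group on or just above those curves. The short-tailed group should decline more gently, separating within the first few contractions. As rough estimates that depend on strain and coverage, saline and long-tailed muscles might retain 20 to 40% of initial force by the ninth contraction, against 50 to 75% for short-tailed muscles. Only the short-tailed group should show a clear advantage over its paired saline legs.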